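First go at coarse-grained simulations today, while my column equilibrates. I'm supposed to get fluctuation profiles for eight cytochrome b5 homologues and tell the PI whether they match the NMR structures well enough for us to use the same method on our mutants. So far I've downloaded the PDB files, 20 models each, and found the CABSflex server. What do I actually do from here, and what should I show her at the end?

Submit model 1 of each structure to CABS-flex with default settings, keeping just the soluble domain, and download the RMSF profiles. The simulation omits haem, so check which structures are holo: their binding loops may look too mobile.

For comparison, superimpose each set of 20 models on its core and calculate Cα RMSF, for example with Bio3D in R. Match residue numbering and calculate Spearman correlations, with and without floppy termini. Do the same for a baseline scoring model 1's secondary structure as helix = 1, strand = 2, coil = 3, since merely finding loops earns some correlation.

Show her eight overlaid profiles with haem loops marked, plus both sets of correlations, noting whether CABS-flex consistently wins. Around 0.6 with matching peaks is very good and 0.7 excellent, as NMR spread only approximates motion.

Agreement supports locating flexible regions, but detecting mutation effects is harder. Before committing, run wild type and a well-characterised mutant three times each with different seeds, and see whether the difference exceeds the scatter.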